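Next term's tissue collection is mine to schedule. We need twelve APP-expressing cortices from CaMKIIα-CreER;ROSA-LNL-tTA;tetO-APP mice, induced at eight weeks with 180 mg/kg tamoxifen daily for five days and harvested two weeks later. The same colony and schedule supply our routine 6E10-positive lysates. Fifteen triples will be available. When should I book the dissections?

Tamoxifen may kill about one young mouse in ten, but fifteen leaves a reasonable margin.

Fixing dates does assume that a three-gene relay will deliver. That is unsafe when confidence is borrowed from a different combination, because one failed step can erase expression. Thus ztTA, though better with a reporter, can inexplicably give no detectable APP transgene under neuronal CreER.

Am I borrowing anything? Our converter is ROSA-LNL-tTA, which gives two- to threefold APP under these conditions, and our positive lysates come from this very cross and regimen. The complete combination is already proven here, so a separate expression pilot would add nothing.

I'll dose each litter at eight weeks and book its dissection for two weeks later.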